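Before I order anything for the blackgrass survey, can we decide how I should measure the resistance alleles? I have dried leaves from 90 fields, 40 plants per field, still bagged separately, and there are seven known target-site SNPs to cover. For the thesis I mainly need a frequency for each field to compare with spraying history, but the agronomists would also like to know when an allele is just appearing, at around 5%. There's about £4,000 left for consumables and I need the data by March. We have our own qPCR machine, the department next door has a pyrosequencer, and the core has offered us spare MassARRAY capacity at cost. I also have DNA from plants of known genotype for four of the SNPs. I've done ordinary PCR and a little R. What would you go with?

I'd pyrosequence pooled leaves, which gives good field frequencies and should fit your budget, whereas extracting and typing 3,600 plants probably won't. Make two pools of 20 per field from equal leaf pieces, keeping the remainder bagged separately. That's at most 1,260 reactions, fewer where neighbouring SNPs share a read. Get a quote first, as you need about £2 per reaction to leave money for extractions, biotinylated primers and follow-up.

Start by mixing your known DNAs to give 0, 2.5, 5, 10, 25, 50 and, where possible, 100% resistant allele, allowing for heterozygotes. Synthetic fragments can cover the other three SNPs. Use these to correct bias and set each detection limit, then compare pools with individual plants for two fields.

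Expect 5% to be near the limit, so confirm weak positives on the saved leaves, for that SNP only, before alerting the agronomists. Forty plants will nearly always include an allele at that frequency, but only about four copies, so the estimate will be rough.

If the quote is too high, run the same pools in triplicate on MassARRAY. All seven SNPs should fit in one or two wells, though rare alleles are harder to separate from background. Subtracting each peak's exported area uncertainty from its area can reduce that background, but check that it doesn't erase your 5% standard. Calibrate against all three genotypes, since homozygotes can read well away from 0 and 100%. Allele-specific qPCR is worth the extra optimisation if one or two key SNPs need more sensitivity.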